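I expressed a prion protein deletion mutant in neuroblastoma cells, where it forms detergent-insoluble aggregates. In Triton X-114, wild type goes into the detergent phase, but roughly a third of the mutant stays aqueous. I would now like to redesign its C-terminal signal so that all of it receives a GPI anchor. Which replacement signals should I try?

Check the aqueous pool before recloning, because aggregates can probably bury an existing anchor. Denature whole lysate in 3 M guanidine hydrochloride for 45 minutes before any separation. Dilute to about 0.5 M, separate at 37°C, and discard the aqueous phase. Then dilute the detergent phase twelvefold with 0.1% Triton X-114 in PBS, since the anchor-cleaving phospholipase PIPLC can fail at 0.5 M guanidine. Incubate with and without PIPLC and separate again. If denaturation moves the pool into detergent and PIPLC removes it, your original blot gives no reason to change the signal.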